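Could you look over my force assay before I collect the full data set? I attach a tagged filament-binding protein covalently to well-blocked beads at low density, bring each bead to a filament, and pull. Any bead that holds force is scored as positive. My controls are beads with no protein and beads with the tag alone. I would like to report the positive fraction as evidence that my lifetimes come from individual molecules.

Neither control contains the binding domain, so neither can reveal fusion protein adsorbed to the blocking layer. Such protein probably explains beads that bind once and never again: pulling removes it. Counting them inflates your positive fraction and may shorten lifetimes.

Prepare beads identically with the full fusion, omitting only the coupling ligand. The artifact's frequency is unknown, so measure it there. Provided your protein can rebind after pulling, accept beads and their lifetimes only after two separate loaded events. Keep one-time binders in the total tested. If ligand-free beads qualify, improve washing or raise the cutoff.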